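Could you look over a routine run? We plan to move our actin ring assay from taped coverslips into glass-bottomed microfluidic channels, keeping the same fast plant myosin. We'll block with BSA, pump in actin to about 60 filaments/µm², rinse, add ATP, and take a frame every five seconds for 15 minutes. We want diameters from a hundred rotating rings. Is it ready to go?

What catches my eye is a single high loading with nothing gentler beside it. Assembly often has a best dose, beyond which the added material gets in the way. People who digest RNA on capture beads meet this: more beads than they need can give less signal, possibly because the surplus hampers digestion.

Your surplus would be actin. Pumping lines filaments up, and they must peel away from the resulting streams to make rings. Dense packing seems to make that harder. You could finish the recording with nothing to measure, and blame the new channels.

In ordinary flow cells, the best known density is about 15 filaments/µm², close to the threshold for collective movement, with rings mature in ten minutes. Even at 40, far from a full surface, they are fewer and take over twenty or so. I suspect your channels will be similar, so run 15 beside your planned 60 before committing. Start from roughly 2.4 µM actin, bind without ATP, and keep your rinse. Channels may load differently, so work out the actual density from a labelled trace: count, divided by area, divided by labelled fraction. Record for 20 minutes, score after ten, and lower the loading if streams linger.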